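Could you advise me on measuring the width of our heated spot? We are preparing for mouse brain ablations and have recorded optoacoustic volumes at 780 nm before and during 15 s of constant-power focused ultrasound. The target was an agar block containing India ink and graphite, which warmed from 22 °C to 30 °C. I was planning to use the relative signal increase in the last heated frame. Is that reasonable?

Yes, go ahead. That frame can mislead when brain coagulates, because increased scattering probably deprives the core of light and its signal drops during heating. Your agar has nothing that coagulates at 30 °C, so its gain should track warming.

Compute (S − B)/B, with S the last heated frame and B the baseline median. Report the full width at half maximum along and across the beam.

When you move to brain, compare the time courses with histology, since that drop has not appeared consistently across laboratories.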